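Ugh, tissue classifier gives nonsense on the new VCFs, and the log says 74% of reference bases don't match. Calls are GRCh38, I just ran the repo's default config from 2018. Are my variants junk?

Your variants are very probably fine. A 2018 config almost certainly points to GRCh37/hg19, so the script is looking up your GRCh38 positions in the wrong genome. Unrelated bases disagree about three times in four, which is just what your log shows.

To confirm, check the FASTA named in the config. Chromosome 1 is 249,250,621 bases long in GRCh37 and 248,956,422 in GRCh38. Then run bcftools norm --check-ref w on one VCF against the FASTA you called with, which should give essentially no mismatches. If both references are already GRCh38, look for an off-by-one error in the conversion script.

If the repo has GRCh38 support, use that. Otherwise, lift the PASS calls to GRCh37 with Picard LiftoverVcf and the hg38ToHg19 chain, and regenerate the features. Expect to lose a few percent at most, and make sure the chr prefixes agree. Don't just swap the FASTA, because that silences the warning while leaving any positional bins or gene coordinates on the old build. Swapping is enough only if the model uses nothing but mutation spectra. Also avoid any option that overwrites the REF alleles to force a match.

Run the repo's example and a few tumours of known origin before the full batch, and delete any cached features first so that the bad ones aren't reused.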